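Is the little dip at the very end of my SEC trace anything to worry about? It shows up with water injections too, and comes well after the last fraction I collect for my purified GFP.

No, that's normal. The dip is the injected solvent coming off at the column's total liquid volume, where its different absorbance or refractive index briefly disturbs the baseline. Seeing it with water confirms that it has nothing to do with your GFP. Keep collecting as usual, and let it pass before the next injection.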